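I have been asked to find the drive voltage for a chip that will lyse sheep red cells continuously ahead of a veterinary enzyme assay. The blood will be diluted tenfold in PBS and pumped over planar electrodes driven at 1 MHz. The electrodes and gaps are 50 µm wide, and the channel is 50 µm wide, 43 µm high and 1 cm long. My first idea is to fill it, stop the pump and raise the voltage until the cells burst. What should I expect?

I could get a misleading answer that way. Human red cells at rest in saline over electrodes like these can settle on the electrode centres and survive, in a chip that lyses them when they flow. The evidence for that is thin, and for sheep cells it is only a risk. Still, I could discard a good chip, so I will calibrate with the pump running.

With diluted human blood, this geometry clears visibly at 20 Vpp up to roughly 50 mm/s, and can manage with 16 Vpp at slow flow. Sheep cells may need something different, so those are just starting points. I should expect to need more voltage as I pump faster.

First I will pump for 10 seconds with the power off and confirm that intact cells leave. Then I will apply the voltage and film the widened inlet and outlet in one frame at 30 frames per second. A run passes if moving cells disappear from the outlet while they keep arriving at the inlet. I will give it up to about 20 seconds, since a faster stream can take longer to clear.

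I need a calibrated temperature sensor at the outlet. Heat alone ruptures human red cells at 55 °C, which an uncooled chip can reach within a minute, so I will stay well below that. After each run I will switch off, check that cells return and let the chip cool. Then I will repeat at other voltages and speeds.

Trapped cells could also leave the outlet empty. Because the assay depends on complete release, I will count cells in the effluent, including a power-off flush.

To see whether my shortcut would have served, I can compare 20 seconds stopped with 20 seconds flowing, using fresh sheep blood at the same voltage and starting temperature. The voltage I hand over will be the one that clears at the assay's flow rate.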